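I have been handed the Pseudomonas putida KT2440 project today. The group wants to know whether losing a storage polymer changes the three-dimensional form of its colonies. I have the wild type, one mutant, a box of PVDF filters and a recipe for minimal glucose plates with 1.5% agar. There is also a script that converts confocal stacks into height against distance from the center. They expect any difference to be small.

A quick comparison could report no difference simply because irregular colonies had buried it. KT2440 has flagella, and I cannot count on stiff agar to hold cells still when they are sitting on a filter. E. coli K-12 moves under those conditions and forms asymmetric, variable colonies, whereas deleting its flagellin gene makes them round and repeatable.

So my first job is to make a ΔfliC parent with a constitutive fluorescent marker in the chromosome. If it behaves, I will remake the polymer mutation there and use that parent as the control. I will leave adhesins and matrix alone. E. coli does not need them removed, and I could change the very shape I am measuring.

For preparation, I will start from the E. coli recipe. That means five hours in LB, about 1:5,000 into M9 with 0.5% glucose, and 16–22 hours of shaking with back-dilutions so OD600 never reaches 0.6. I will replace its 37°C with 30°C throughout to suit P. putida. I will collect cells on sterile 5 mm, 0.45 µm PVDF discs and check by microscope for lone, widely spaced founders. Each disc goes immediately, cell side up, onto a 35 mm dish holding 8 mL of the agar medium.

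I am extrapolating from qualitative images of another species, so I need to see wild type and ΔfliC side by side at 24 hours. Are the edges circular? Do transects in different directions match? Only then will I average radially and overlay separate cultures. I want slopes too, in case only curvature changes.

Imaging ages must match. E. coli switches from exponential to linear growth at roughly 24–32 hours, though my timing may differ. I will segment the outer boundary because oxygen-starved interiors can stay dark.

If the group actually cares about native structure involving flagella, this deletion is inappropriate. I will ask before cloning.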